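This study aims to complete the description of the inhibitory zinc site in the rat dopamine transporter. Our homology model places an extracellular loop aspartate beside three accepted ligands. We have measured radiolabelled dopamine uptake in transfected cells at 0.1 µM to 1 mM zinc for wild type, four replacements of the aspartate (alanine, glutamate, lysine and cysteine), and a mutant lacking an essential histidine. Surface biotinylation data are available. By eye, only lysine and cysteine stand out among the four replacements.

A hasty analysis would declare the aspartate a ligand because two substitutions changed inhibition. Neither shows native contact, since lysine can repel zinc remotely and cysteine can introduce a new bond. Alanine versus wild type will therefore be our primary comparison.

1. We will exclude constructs with inadequate surface expression or uptake.

2. We will compare a one-component fit with v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2). Here v/v0 is uptake relative to zinc-free wells, K1 and K2 are the high- and low-affinity IC50 values, and f is the high-affinity fraction. We will report K1 and f, using the histidine mutant to identify background inhibition.

3. If alanine changes neither parameter, we will call the side chain dispensable for inhibition and its contact doubtful, though not disproved. Modest lysine or cysteine effects will not upgrade that verdict.

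4. Assignment will then await reassessment of the loop, mutation of other nearby candidates and structural evidence.

Because laboratories disagree about this site, we will check our interpretation against candidate-to-zinc distances in available structures, noting which conformation each captures.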